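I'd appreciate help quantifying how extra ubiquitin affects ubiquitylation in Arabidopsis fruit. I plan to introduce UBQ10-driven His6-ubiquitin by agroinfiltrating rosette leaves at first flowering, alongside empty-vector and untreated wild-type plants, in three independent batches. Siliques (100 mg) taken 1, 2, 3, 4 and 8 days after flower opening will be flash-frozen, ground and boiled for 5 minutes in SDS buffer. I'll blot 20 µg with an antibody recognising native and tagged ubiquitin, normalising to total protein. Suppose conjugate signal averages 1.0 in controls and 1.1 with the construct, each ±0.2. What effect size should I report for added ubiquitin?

Taken at face value, the readings give a 10% increase, with an uncertainty of roughly 30 percentage points if the two errors are independent. Attributing that estimate to added ubiquitin requires that the sampled siliques actually contain added ubiquitin, and none of the controls tests this. Empty vector accounts for infiltration, total protein accounts for loading, and the antibody gives a healthy signal from native ubiquitin whether or not the tagged form is present.

Working backwards, extraction is an unlikely source of a false null, because flash-freezing and boiling in SDS largely prevent deubiquitinases from stripping conjugates. Delivery is the weak step. Leaf agroinfiltration gives transient expression in cells within the infiltrated area, and ordinary T-DNA does not spread through the plant. UBQ10 is active in fruit, but only in cells that have received the construct. Floral dipping reaches ovules by applying bacteria directly to the inflorescence, which this procedure does not do. Traces of protein or RNA might travel in the phloem, but they would be negligible beside the abundant ubiquitin made by the siliques themselves.

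No effect size for added ubiquitin should be reported from this design. The values of 1.0 and 1.1 almost certainly compare fruit with essentially the same ubiquitin supply, and show only that leaf infiltration caused no detectable change. An anti-His blot of siliques beside infiltrated leaves should confirm this, with tagged protein absent from the fruit even where the leaves express it. To measure the intended effect, generate stable lines by floral dip, verify His6-ubiquitin conjugates and an enlarged total ubiquitin pool in their siliques, and repeat the time course against empty-vector lines.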